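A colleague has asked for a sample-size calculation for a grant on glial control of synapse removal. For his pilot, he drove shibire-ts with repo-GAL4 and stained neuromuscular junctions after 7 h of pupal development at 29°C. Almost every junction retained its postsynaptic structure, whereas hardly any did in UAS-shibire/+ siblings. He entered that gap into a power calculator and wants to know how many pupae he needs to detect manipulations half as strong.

Powering a project on the sibling comparison is routine, but it treats the driver as harmless. Under these conditions repo-GAL4 alone can arrest around half to two-thirds of junctions, so his effect could be inflated two- or threefold and his sample far too small. That range is poorly replicated, so he must measure his own. Before budgeting, he should repeat the pilot with driver × background included, subtract the higher control, and recalculate from that baseline and difference. If the baseline is high, he should backcross or change drivers, because more pupae cannot lift the ceiling.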